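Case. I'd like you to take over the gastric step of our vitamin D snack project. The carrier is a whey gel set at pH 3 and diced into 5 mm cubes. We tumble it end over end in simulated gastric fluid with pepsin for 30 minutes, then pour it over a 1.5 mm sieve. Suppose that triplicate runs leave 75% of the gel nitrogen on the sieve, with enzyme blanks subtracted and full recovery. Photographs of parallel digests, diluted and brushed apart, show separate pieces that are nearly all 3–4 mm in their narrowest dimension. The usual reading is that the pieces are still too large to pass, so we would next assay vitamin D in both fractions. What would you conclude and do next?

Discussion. The 75% is nitrogen that stayed on a mesh, and I need to see whether it could have stayed there for some reason other than belonging to large pieces. Pepsin contributes nitrogen, but the blanks remove that. Material could have been lost on the vessel, but recovery is complete. Three runs make a pouring accident unlikely.

The serious alternative is that the gel broke into fine particles that stuck together or formed a mat, so the sieve retained material already small enough to pass. If so, diluting and brushing the digest apart should reveal abundant fines. Instead, it shows separate pieces nearly all 3–4 mm across their narrowest dimension, at least twice the opening. Brushing could break pieces, but it would hardly build them. Softness might let some gel squeeze through, though that would lower retention and cannot explain it away. Liquid clinging to the pieces carries some dissolved protein, but with only a quarter of the nitrogen in the whole filtrate, I expect that contribution to be small.

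Do the sizes and the nitrogen agree? A 5 mm cube eroded evenly to 3.5 mm keeps only about a third of its volume, which initially looks too little. However, the photographs give the narrowest dimension, and I have no reason to assume that the pieces remain cubes or keep their original number. Splitting, uneven wear or loss of water could each produce those widths while retaining most of the protein. So I can't infer an erosion mechanism, but none of these possibilities makes the pieces small enough to pass.

What nitrogen cannot tell me is where the vitamin is. Vitamin D is hydrophobic and could stay with the protein or leave with small particles or any fat present, so I shouldn't assume that 75% of it is retained. The proposed assay answers exactly that question.

I'm confident in the usual reading: after 30 minutes in this model, most of the gel protein remains in pieces too large for the sieve. I'll go ahead and assay vitamin D in both fractions.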